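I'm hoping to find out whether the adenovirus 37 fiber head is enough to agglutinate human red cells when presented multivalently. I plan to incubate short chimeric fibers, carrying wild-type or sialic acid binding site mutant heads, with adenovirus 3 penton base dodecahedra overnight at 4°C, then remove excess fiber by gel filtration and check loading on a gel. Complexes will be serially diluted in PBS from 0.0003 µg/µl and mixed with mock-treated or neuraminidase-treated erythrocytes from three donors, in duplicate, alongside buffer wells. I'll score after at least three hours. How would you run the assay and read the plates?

Haemagglutination was developed with whole viruses, and relies on particles carrying enough binding sites to bridge cells. Your dodecahedra carry up to twelve trimeric heads, so they should qualify. The starting concentration sounds low, but at roughly 4–5 MDa, 50 µl contains about two billion particles, or several hundred per red cell. That should allow a useful, if modest, titration.

The scaffold could conceivably bridge cells itself, since penton base binds integrins and heparan sulphate. Mature erythrocytes have very little of either, though, and your mutant complexes carry the same scaffold. Scaffold-driven agglutination would therefore appear with both heads and could not explain a wild-type-specific result. The Ad37 head can also bind CAR, which human red cells carry, so weak residual activity would not necessarily implicate the scaffold.

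I would make twofold dilutions in 50 µl PBS in V-bottom plates, add 50 µl of washed cells at about 0.5%, and leave them covered and undisturbed at one consistent temperature. Wash out the neuraminidase first, and match the complexes for particle concentration and fiber loading. Read once the buffer wells for each cell treatment have formed tight buttons. A diffuse mat is positive, while a button that runs on tilting is negative. Record the lowest concentration giving complete agglutination, treating one-well differences as equivalent.

I expect wild-type complexes to agglutinate mock-treated cells, with activity lost or greatly reduced by the mutation or neuraminidase. That pattern would show that the multivalently displayed head is sufficient and acts mainly through sialic acid.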